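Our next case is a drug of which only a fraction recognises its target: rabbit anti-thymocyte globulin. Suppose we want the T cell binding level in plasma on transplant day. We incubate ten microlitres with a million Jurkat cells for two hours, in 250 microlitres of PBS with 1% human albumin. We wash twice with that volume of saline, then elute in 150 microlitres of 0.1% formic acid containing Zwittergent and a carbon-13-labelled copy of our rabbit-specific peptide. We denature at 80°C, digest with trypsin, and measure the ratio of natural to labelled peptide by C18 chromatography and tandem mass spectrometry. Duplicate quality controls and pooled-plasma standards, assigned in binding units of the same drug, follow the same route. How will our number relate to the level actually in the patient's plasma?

An antibody molecule in this sample is diluted about 25-fold and spends two hours among Jurkat cells. If it recognises them, it binds, often bivalently, and largely survives two brief washes. Otherwise it leaves with the supernatant. Acid then releases the bound fraction, after which only its peptide sequence needs to survive.

One concern is that cells waiting in nutrient-free buffer might deteriorate or internalise antibody. Two hours in PBS with albumin is a mild stress, however, and the standards experience the same wait. Bias would require substantially different fractional losses for patient antibody, which is unlikely with the same cells and handling.

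Another is ion suppression by plasma components or detergent. Washing removes most plasma, leaving much the same cell eluate in every tube. The carbon-13 peptide also coelutes with the natural one and is suppressed equally, preserving the ratio. Suppression would matter only if it pushed a low sample below the quantification limit.

With quality controls passing and the sample within the calibrated range, the number should therefore match the patient's T cell binding level within ordinary assay error. It expresses Jurkat-binding drug in the standards' assigned units, rather than total rabbit IgG, and needs no further correction for the nonbinding fraction.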